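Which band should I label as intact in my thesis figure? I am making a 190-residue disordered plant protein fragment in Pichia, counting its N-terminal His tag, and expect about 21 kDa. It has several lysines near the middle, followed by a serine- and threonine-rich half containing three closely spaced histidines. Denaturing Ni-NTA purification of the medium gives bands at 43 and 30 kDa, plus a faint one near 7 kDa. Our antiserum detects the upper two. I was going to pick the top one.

Get Edman sequence from each major band, especially the top one, and ask the facility to look for mixed starts. For a start at residue n, the polypeptide weighs at most about (190 − n + 1) × 110 Da. A start at residue 101, for instance, would mean no more than about 10 kDa, wherever the band runs.

Yapsins can cut after single lysines. In your construct, that would release a tagless half whose O-mannosylation could carry it well above 21 kDa on a gel. It could also survive denaturing nickel purification, probably through those three histidines. That binding mechanism is an inference, which you could test by mutating them.

Next, compare anti-His and antiserum blots, ideally adding a version tagged at the C-terminus. A high band that shows the tag only in that version suggests N-terminal loss. Your 7 kDa band may be the missing tagged piece, so follow it by staining too, since small fragments can escape blotting. Periodic acid–Schiff staining and α-mannosidase digestion, with an enzyme-only lane, can test for sugars but cannot establish length.

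Without evidence for both ends, label the band "43 kDa apparent, antiserum-reactive, possibly truncated."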